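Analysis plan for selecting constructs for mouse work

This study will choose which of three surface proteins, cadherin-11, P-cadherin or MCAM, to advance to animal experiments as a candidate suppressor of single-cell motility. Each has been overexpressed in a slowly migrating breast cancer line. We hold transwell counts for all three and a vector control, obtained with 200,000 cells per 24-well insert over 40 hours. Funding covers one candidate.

Ranking the existing counts could select the stickiest construct, even one that increases motility, because crowded cells can retain each other above the membrane.

We will therefore reassay every line at 20,000 cells per insert, alongside 200,000. Both densities will be fixed at the earliest countable time when sparse cells remain mostly single. Low yields will be met with whole-membrane counts and additional inserts. The lowest sparse construct-to-vector ratio, if reliably below one, will determine selection. Since crowding does not always distort results, dense ratios will be reported separately as a check.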